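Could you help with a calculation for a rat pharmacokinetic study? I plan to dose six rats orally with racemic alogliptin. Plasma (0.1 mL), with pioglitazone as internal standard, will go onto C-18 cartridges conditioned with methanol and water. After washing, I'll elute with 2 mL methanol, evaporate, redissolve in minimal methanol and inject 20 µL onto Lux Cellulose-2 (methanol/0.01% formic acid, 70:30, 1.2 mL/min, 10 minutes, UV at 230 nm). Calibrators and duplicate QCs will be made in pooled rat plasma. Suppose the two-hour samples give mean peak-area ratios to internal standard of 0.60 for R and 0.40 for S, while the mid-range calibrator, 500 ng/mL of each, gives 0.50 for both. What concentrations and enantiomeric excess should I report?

Assuming a linear response through zero, a ratio of 0.50 at 500 ng/mL gives 1,000 ng/mL per unit ratio for each enantiomer. Plasma components can absorb at 230 nm, but your calibrators share the matrix and extraction, and their equal R and S ratios argue against a hidden peak under either. Anything under pioglitazone would scale both ratios equally and cancel from the excess.

So R is (0.60/0.50) × 500, S is (0.40/0.50) × 500, and the excess is (600 − 400)/(600 + 400). Report mean two-hour concentrations of 600 ng/mL R-alogliptin and 400 ng/mL S-alogliptin, a 20% enantiomeric excess of R.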